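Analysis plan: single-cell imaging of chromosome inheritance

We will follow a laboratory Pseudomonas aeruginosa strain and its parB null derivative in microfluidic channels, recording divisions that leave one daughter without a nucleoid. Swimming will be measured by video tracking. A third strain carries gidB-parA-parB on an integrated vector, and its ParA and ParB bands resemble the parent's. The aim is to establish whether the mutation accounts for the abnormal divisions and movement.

The primary comparison will be between the mutant and a revertant with its native locus restored. Integrants can retain segregation and motility defects despite normal-looking protein levels, whichever instrument scores them. We will counterselect for a second crossover and confirm loss of vector, duplication and null allele by PCR and sequencing. All four strains will be imaged under matched conditions, since evidence for integrant failure is limited to one allele and background. Recovery of the revertant will assign the defects to the replaced region, even if the integrant stays abnormal.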